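An attention researcher would naturally assume that whoever gains most from learning where a distractor usually appears is the best learner. Yet easily distracted people have more interference to remove, and gain more for that reason alone. Distractibility must be measured separately, with the help of distractor-free trials. In general, a difference score inherits whatever affects either of its terms.

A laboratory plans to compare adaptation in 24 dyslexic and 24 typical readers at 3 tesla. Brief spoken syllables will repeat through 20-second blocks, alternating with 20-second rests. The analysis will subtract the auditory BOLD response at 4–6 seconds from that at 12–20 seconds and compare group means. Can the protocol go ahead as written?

Here again a subtraction is expected to isolate one process, but it cannot cancel an influence that falls mainly on one term. Undershoot enters this score as distractibility enters the learning score. Each syllable's response ends below baseline, and these negative tails pile up beneath the plateau while mostly missing the onset. Readers with smaller tails will appear to adapt less.

Because identical onsets and identical adaptation can thus yield different plateaus, the protocol needs a third measurement. Express the signal as percent change from the four seconds before each block, checking that it has recovered by then, and add an offset window at 26–30 seconds. If offsets may differ, repeat the sustained comparison in offset-matched subgroups. Matching can also remove real effects that share a cause with undershoot, so report both comparisons, and do not claim altered adaptation from the unmatched one alone.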